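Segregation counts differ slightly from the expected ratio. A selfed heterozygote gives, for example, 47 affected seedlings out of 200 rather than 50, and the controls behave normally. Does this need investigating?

No, 47 out of 200 is an excellent fit to a 3:1 ratio. The expected 50 is only an average, and with 200 seedlings the standard deviation is about six, so roughly 95% of such families will give between 38 and 62 affected plants. Your counts give a chi-square of 0.24 with one degree of freedom and a P value of about 0.62, meaning that chance alone produces a deviation this large more often than not.

Record it as 153 unaffected to 47 affected, consistent with a single recessive mutation, and carry on. Keep the counts for each parent separate, along with the number of seeds sown, so that you can check for a pattern later without resowing.

It would only deserve another look in these situations:

- The shortfall recurs across many families and is significant when they are pooled. Reduced transmission or survival would then be worth testing with reciprocal crosses to wild type. An occasional outlier is expected, since about one family in twenty fails the test by chance.
- Many seeds fail to germinate, or seedlings die before scoring. Homozygotes could be among the missing, so score earlier and count the losses.
- Some seedlings are hard to classify. Genotyping a few dozen would show whether mild homozygotes are being scored as normal.

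When choosing parents for the next generation, remember that about two thirds of the unaffected seedlings should be heterozygous. Keeping six and harvesting their seed separately makes it almost certain that you will have a segregating family.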